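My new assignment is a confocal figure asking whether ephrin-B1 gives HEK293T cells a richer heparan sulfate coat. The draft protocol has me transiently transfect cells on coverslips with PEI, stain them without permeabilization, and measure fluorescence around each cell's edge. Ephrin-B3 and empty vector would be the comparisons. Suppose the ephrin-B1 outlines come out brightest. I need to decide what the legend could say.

What catches my eye is that every coverslip gets PEI. That reagent reduces surface heparan sulfate staining in HEK293T cells, and ephrin-B1 gives more signal than vector or ephrin-B3 against the reduced background. A microscope reads accessible epitope just as a cytometer does. My brightest outlines could therefore be no brighter than those of a normal cell, and nothing in the draft figure would tell me.

I'll rewrite the protocol around Lipofectamine and add an untreated coverslip. I'll label intact cells in the cold with 10E4, follow with fluorescent anti-mouse IgM, and include a secondary-only coverslip. Acquisition settings will stay fixed, and sister wells will provide the expression measurement.

From what is seen at the bench with Lipofectamine, I expect vector to look like untreated cells and ephrin-B1 to add nothing. A claim of a richer coat would need an increase under those conditions. If the outlines match as expected, I'll show the Lipofectamine panels and write that ephrin-B1 does not detectably raise surface staining.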